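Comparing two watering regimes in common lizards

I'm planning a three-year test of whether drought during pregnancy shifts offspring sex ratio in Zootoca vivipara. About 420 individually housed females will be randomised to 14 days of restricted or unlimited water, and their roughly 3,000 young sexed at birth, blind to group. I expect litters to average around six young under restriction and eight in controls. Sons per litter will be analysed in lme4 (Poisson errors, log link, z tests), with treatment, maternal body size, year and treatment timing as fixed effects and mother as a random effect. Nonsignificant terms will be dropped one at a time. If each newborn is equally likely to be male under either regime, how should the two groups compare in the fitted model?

What does the number of sons in a litter actually respond to? It depends both on the chance that each newborn is male and on how many young there are. The proposed Poisson model contains no term for litter size, so either can produce a treatment effect.

If drought does nothing to sex ratio and about half the young are male, I expect three sons per restricted litter and four per control litter. That gives a ratio of 0.75, or a coefficient of about −0.29 on the log scale. With roughly 210 mothers per group, the totals would be about 630 and 840 sons. The standard error is then roughly the square root of 1/630 plus 1/840, or 0.053, giving a z of around −5.5. Treatment would comfortably survive the dropping of nonsignificant terms.

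Could the other terms absorb this? Maternal size predicts litter size, but randomisation balances it between groups, so it cannot account for a difference between treatments. Year and timing cannot either. With one row per mother, the random effect only accommodates extra variation among litters, and it would have to nearly triple the standard error to hide the effect, which is unlikely. Counting daughters instead would show the same 25% deficit, revealing that the signal comes from smaller litters.

I therefore expect the fitted model to show about 25% fewer sons under restriction, highly significant, even though the sex ratios are identical. To test sex ratio, I would use glmer with cbind(sons, daughters) as the response, binomial errors and a logit link, keeping treatment in the model regardless of significance. Under the stated assumption, that should give a treatment odds ratio near 1. An offset of log litter size would also remove the Poisson artefact, but the binomial model describes the variance better. I would analyse litter size as a separate outcome.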